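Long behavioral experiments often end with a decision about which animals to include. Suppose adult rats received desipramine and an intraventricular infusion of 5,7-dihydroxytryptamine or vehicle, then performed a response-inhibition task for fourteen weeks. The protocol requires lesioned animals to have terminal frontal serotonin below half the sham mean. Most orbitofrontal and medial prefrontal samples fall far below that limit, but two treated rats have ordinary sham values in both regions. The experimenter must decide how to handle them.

A terminal inclusion rule is sound when a successful lesion would still be visible at the end. That condition can fail after infusion into the cortex itself. Such infusions largely spare raphe cell bodies, and orbitofrontal serotonin can regain sham levels within about three months, so exclusion would discard properly lesioned animals.

In this example the infusion was intraventricular. That route damages cell bodies as well as their projections, and depletion of around 80% or more can be expected to persist through testing. The terminal assay is therefore an appropriate check, and the two normal values most plausibly reflect failed delivery or a sample error. Apply the usual procedure.

First, have someone unaware of the behavioral scores confirm sample identities, chromatograms and calibration. Reassay the two rats if tissue remains, and consult their surgical records for signs of blockage or a missed ventricle.

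Second, express each rat's concentration as 100 × its value divided by the sham mean for the same region. Use shams as the reference, because ventricular infusion also depletes other regions of the treated brain.

Third, apply the prespecified limit of 50%. If the two values stand, classify those lesions as unsuccessful and exclude the rats from the primary analysis.

Fourth, compare raw serotonin concentrations between groups and report the differences with confidence intervals, showing all individual values. Examine noradrenaline and dopamine in the same way to establish selectivity.

Finally, analyze behavior in the retained animals, state how many were removed and why, and provide a sensitivity analysis that includes every rat. Readers can then see whether the conclusion depends on the exclusions.

This experiment needs no separate early verification group. The lasting depletion produced by the ventricular route allows each animal's own tissue to serve as the evidence for its lesion.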